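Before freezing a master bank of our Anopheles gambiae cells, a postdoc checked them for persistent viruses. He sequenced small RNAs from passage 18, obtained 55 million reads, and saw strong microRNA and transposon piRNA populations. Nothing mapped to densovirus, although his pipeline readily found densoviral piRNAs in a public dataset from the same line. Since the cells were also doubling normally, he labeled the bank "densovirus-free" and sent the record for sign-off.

Reading a good library without viral reads as a clean culture is common practice, but it assumes that every infection leaves small RNAs. Densovirus can persist in a stock that yields essentially none. His host reads validate the library and the public dataset validates the pipeline, yet neither shows that infection in these cells would be visible. Infected cells often grow normally, too. Such misses are thinly documented and their frequency is unknown, but he can check this bank easily. I returned the record with these requests.

1. Above all, test a vial of this bank directly. Viral reads in another stock of the line should raise suspicion.
2. Extract total RNA, prepare cDNA with random primers, and run PCR for two densoviral amplicons and ribosomal protein S7. Include a known positive and a blank.
3. Because viral DNA can copurify, compare RNA left untreated with RNA given DNase or RNase, with and without reverse transcriptase. A DNase-resistant signal that requires the enzyme indicates transcripts. An RNase-resistant signal indicates DNA, which PCR on extracted DNA can confirm.
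4. Plot any viral reads, here the public ones, by coordinate and strand in 18–23 nt and 24–32 nt classes. A 21-nt peak on both strands points to processing of double-stranded RNA. A narrow, mostly antisense piRNA cluster could reflect an integrated fragment.
5. Confirm that the amplicons give the same answer. Integrated pieces can amplify too, so if one is suspected, add targets beyond the piRNA-producing segment.
6. Log infection status apart from the small RNA result, and change the present label to "undetermined; no viral small RNAs detected."

I will sign off "virus not detected" after a controlled negative test. If the PCR is confirmed positive, the bank will be listed as infected, with no detectable viral small RNA response.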